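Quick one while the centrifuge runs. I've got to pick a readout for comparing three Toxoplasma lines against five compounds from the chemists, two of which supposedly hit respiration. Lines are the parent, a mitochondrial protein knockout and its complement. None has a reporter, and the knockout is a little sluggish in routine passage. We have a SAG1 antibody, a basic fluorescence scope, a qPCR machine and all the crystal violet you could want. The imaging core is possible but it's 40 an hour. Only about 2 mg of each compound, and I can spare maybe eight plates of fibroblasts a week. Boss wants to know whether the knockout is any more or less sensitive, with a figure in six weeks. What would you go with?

I'd use plaque assays in 24-well plates, stained with crystal violet and scored by area. They're cheap, catch slow-acting compounds and let you separate the knockout's slow growth from its drug response.

Use week one to find rough potencies on the parent with tenfold dilutions, check host toxicity in uninfected wells, and set each line's inoculum and staining day. Aim for 20 to 30 plaques per well, probably at day 7 for the parent and complement and day 9 or 10 for the knockout.

Then give each line two plates, covering the five compounds and an atovaquone control across seven threefold dilutions plus vehicle. Let the parasites invade for four hours, add drug with DMSO matched at 0.2% or less, and leave the plates undisturbed. Three independent runs, started weekly, take you to about week five, with a little slack for the figure.

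Use your other two plates for all three lines in the respiration compounds and 3 µM atovaquone, stained together at about day 12. A mitochondrial mutant may survive these drugs yet grow too slowly to plaque on time, so check empty wells for healthy vacuoles before staining. Yours may not do this, but more late plaques than the parent, each relative to its earlier vehicle count, would suggest tolerance.

Compound shouldn't be limiting. At a molecular weight of 400, 2 mg makes 500 µL of 10 mM stock, and three series with 1 mL wells starting at 10 µM use about 5 µL. Freeze it in small aliquots.

Scan the dried plates, measure total plaque area in Fiji and normalise each line to its own vehicle wells. Plot the curves and compare log IC50s across runs, showing day 12 survival separately. Believe a shift if it repeats and the complement at least partly reverses it. Include pyrimethamine at both endpoints in one run too, since a similar shift with an unrelated drug would suggest general sickliness.

Confirm any IC50 shift by SAG1 staining on your own scope, counting parasites in 100 vacuoles per condition at 24 to 36 hours. That also checks that the different staining days didn't create the shift, though it can miss tolerance. If the knockout's plaques are too faint to measure in week one, switch to qPCR of parasite DNA from 96-well plates at about 72 hours. You shouldn't need the core.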